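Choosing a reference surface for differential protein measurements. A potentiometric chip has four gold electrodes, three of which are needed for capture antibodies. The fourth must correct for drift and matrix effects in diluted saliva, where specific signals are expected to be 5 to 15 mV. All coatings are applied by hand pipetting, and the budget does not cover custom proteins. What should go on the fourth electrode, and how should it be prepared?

Use a nonbinding isotype control antibody, matched to your capture antibodies in host species and, ideally, subclass. It will resemble them in charge, thickness and fouling, so it should drift similarly. Choose one free of carrier protein and directed against something absent from saliva, such as KLH. For polyclonal captures, normal IgG from the same species is cheaper and a good match.

Prepare all four electrodes together. If you have no established chemistry, I would use this:

1. Clean the gold and incubate overnight in 1 mM 11-mercaptoundecanoic acid in ethanol, provided the chip's insulation tolerates it. Rinse well.
2. Exchange any antibodies containing Tris, glycine or azide into PBS, since these interfere with coupling.
3. Activate for 15 minutes with fresh 200 mM EDC and 50 mM NHS in MES at pH 5.5 to 6, then rinse briefly.
4. Spot each antibody at 50 µg/mL in 10 mM acetate, pH 5, and leave for an hour in a humid box. Practise with dye first to find a volume that cannot bridge electrodes.
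5. Draw off each drop separately before rinsing, so capture antibody cannot reach the activated control.
6. Quench with 1 M ethanolamine, pH 8.5, for 10 minutes, then block with 1% BSA for 30 minutes.

Read all four against the same Ag/AgCl electrode and subtract the control's change from each capture electrode's change. Before collecting data, coat a chip entirely with control IgG and test saliva from several donors. Aim for differences below about 0.5 mV, a tenth of your smallest signal. Also confirm that your highest target concentrations leave the control unmoved, since protein contact may shift even a BSA-blocked surface that is stable in buffer, and subtraction would turn that into signal.

If the isotype tracks poorly, try another irrelevant monoclonal, since clones differ in charge. BSA alone is adequate for early buffer tests, but fouls differently in saliva. Whichever you use, take baseline and final readings in the same dilute buffer, which removes much of the variation from salivary pH and salt.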